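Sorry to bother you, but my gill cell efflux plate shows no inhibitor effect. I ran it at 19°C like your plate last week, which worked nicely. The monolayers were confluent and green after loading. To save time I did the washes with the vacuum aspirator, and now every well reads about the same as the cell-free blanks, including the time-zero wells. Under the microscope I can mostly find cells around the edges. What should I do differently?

It's no bother. The aspirator almost certainly pulled the monolayers off. They were confluent and green before washing, and now only the edges have cells and even time zero reads as blank, so there was no signal left for an inhibitor to change. This plate can't be rescued, but keep 19°C and your loading conditions for the repeat.

Wash by hand with a multichannel pipette. Tilt the plate, put the tips against the wall and draw off slowly, leaving about 20 to 30 µL in each well of a 96-well plate so the cells never dry. Add buffer gently down the wall, at 19°C. Two or three washes should do, with the blanks treated identically to account for leftover dye. Use a buffer containing calcium and magnesium, since cells loosen without them.

Try this on a few spare wells first, looking under the microscope after loading and after each wash. A bare patch where the tip sat or the liquid landed means the handling is still too rough. If cells round up or peel away despite gentle pipetting, check the buffer, then use monolayers that have had at least 48 hours to attach and are only just confluent, because overgrown sheets lift easily. Coating with collagen or fibronectin is the fallback, though you probably won't need it.

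On the real plate, read time zero straight after washing and check that the well centres are still covered and the signal is well above the blanks before committing to the chase. Have another look after the final read, because lost cells look just like efflux to a plate reader.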